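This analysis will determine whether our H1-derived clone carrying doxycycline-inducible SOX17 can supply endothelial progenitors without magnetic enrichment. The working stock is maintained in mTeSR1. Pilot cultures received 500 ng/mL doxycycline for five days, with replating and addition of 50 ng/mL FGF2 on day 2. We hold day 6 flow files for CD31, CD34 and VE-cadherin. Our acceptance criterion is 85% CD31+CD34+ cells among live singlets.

A quick verdict from these files could declare enrichment necessary when the growth medium is what limits purity. Adapting cells to albumin-free E8 beforehand may add around 30 percentage points, which extra FGF2 is unlikely to deliver. We will therefore passage the clone three times in E8 before inducing it alongside mTeSR1 cultures, keeping doses and harvest day identical. We will report the paired difference in CD31+CD34+ percentage across independent runs, since the benefit is not established across lines. If it holds, we will bank in E8 and apply the criterion to those cells.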